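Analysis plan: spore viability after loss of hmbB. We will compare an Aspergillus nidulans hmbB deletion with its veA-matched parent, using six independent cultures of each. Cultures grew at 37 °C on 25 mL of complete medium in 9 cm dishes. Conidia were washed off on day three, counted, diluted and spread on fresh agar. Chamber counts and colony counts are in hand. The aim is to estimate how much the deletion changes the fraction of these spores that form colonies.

Viability will be calculated for each culture as 100 × colonies / conidia plated. We will report the difference between strains with a 95% confidence interval, treating cultures as replicates.

Plate setup would need changing if the outcome were self-fertility. To make full-sized cleistothecia, hmbB deletions need unsealed dishes holding 40–45 mL of agar, where perimeter bodies accumulate ascospores over four to six weeks while viability declines. Our spores are conidia, which are asexual and do not come from cleistothecia. The existing cultures therefore answer the question, and analysis will proceed as usual.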